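Can following standard practice stop cells doing what I want to watch? My reading on C2C12 muscle precursors suggests so. Transfected in suspension, as the polymer reagent's maker advises, many stay rounded and few form fibres. Detachment and concentrated polymer possibly stress them. What looks like poor ability can be a consequence of handling.

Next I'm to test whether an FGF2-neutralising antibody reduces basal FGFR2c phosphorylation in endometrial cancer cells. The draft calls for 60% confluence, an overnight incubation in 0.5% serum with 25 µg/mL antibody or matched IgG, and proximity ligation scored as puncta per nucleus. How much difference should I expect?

The low serum is my equivalent of detaching the cells, and making FGF2 is the work that might suffer, although I don't assume a common mechanism. Overnight starvation can lower that ligand in endometrial cancer cells. The IgG wells would then be dim already, so I might see almost no difference and reject a good antibody. A well with added FGF2 wouldn't warn me, because that response can remain strong.

This may not happen in every line, and labs using other cells get different outcomes, so I need to find out about ours. I'll make fresh 10% serum the main condition for antibody versus IgG, and repeat the pair in 0.5% for the same 16 hours. Untreated wells from each will be stained for FGF2. If starvation lowers both staining and basal puncta, I'll assess the antibody in full serum, where it has something to block.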